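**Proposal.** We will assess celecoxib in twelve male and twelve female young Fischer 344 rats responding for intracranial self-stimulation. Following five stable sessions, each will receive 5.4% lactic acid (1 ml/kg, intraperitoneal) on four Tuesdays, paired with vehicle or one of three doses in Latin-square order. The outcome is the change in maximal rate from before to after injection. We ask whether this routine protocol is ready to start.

**Review.** Dose order would be the usual objection, and the Latin square deals with it.

However, the design fixes both the severity of a challenge and the recovery time across groups that may tolerate it differently. A more vulnerable group can enter each test still impaired, and a before-and-after score conceals this, since there is little left to lose. Should the females stay suppressed after the first Tuesday, their subsequent small drops could pass for analgesia or tolerance.

The risk is concrete, though unexplained. Female Fischer rats can require only a third of the male concentration, 1.8% against 5.4%, for similar depression. In them, a single 5.4% injection can nearly eliminate responding, and two weeks may not restore it. The evidence on recovery is slight and laboratories' findings conflict, so sensitivity should be checked locally.

Please revise before starting. Add an ascending pilot in a few rats per sex, omitting 5.4% for females, and select concentrations giving comparable, partial reductions in maximal rate. Analyse each sex separately. Make every retest conditional on the animal's return to its original baseline, however many Tuesdays that takes.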